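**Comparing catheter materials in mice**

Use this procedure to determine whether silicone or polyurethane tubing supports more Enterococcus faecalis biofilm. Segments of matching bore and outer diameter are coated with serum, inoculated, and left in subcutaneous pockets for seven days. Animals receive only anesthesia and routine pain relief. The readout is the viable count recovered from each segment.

The usual first choice is intact tubing, and it is correct here. Splitting pieces and placing them lumen down matters when host plugs could shelter bacteria from systemic antibiotics. These animals receive none, so there is no drug effect to hide.

1. Implant whole segments of equal length, because they grow biofilm well and offer comparable surfaces.
2. Rinse and sonicate all explants identically, because bacteria on both walls belong in the total.
3. Compare materials using each mouse's mean log10 CFU, because pieces sharing an animal are not independent.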